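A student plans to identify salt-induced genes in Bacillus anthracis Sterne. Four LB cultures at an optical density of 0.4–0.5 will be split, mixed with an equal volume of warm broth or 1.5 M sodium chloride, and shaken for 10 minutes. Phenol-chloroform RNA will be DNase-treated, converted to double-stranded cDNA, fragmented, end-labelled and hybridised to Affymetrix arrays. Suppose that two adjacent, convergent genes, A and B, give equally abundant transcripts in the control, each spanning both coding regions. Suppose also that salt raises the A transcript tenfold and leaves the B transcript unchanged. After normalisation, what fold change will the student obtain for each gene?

Because the genes converge and each transcript spans both coding regions, the A transcript contains antisense sequence for B, and the B transcript contains antisense sequence for A. Making double-stranded cDNA and labelling both strands erases that distinction. The probes for either gene will therefore detect material from both transcripts.

Let each transcript have an abundance of 1 in the control. Each probe set then sees 1 + 1 = 2 units. After salt, each sees 10 + 1 = 11 units, giving a ratio of 11/2. Normalisation corrects overall differences between arrays and cannot separate the strands, while replication simply reproduces the same error. Strand-specific RT-qPCR, directional RNA sequencing or labelling only first-strand cDNA under conditions that suppress second-strand synthesis would resolve the two.

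Assuming similar conversion of both transcripts and a linear array response, the student will obtain about 5.5-fold induction for both genes, understating A's true tenfold rise and falsely identifying B as salt-induced.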